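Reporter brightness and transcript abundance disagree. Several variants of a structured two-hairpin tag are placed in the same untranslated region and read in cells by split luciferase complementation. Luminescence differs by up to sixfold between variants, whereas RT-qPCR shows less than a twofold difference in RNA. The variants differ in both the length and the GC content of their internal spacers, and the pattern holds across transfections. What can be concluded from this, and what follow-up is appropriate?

The variants differ in light produced per transcript, by roughly threefold or more at the extremes, so luminescence cannot be used to compare abundance across tags. The likeliest explanation is that the spacers alter hairpin folding, and hence protein binding, or the positioning of the luciferase halves. A rigid, paired spacer sets rotation as well as distance, so an extra half turn may dim a tag despite flexible protein linkers, while a full turn partly restores it. Because length and GC content vary together, neither can yet be held responsible.

I would first predict each fold within the actual UTR, looking for spacers that pair with a hairpin or its flanks. Estimate rotation from the brightest variant at roughly 33 degrees per added base pair, counting two nucleotides per pair where the spacer pairs with itself. Then test lengths in steps of two to four nucleotides across at least 20, at similar GC content. At one length, compare low and high GC content with two unrelated sequences each, normalizing light to RNA throughout. A trough and rebound suggests rotation, a steady decline suggests distance, and dependence on composition suggests folding. Include a binding-defective tag for background, plus DNase treatment and no-RT controls, since residual plasmid can mask RNA differences.

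The quickest mechanistic test is to add equal amounts of bright and dim in vitro transcripts to lysate containing both fusions. If the gap persists, gel shifts can distinguish poor binding from poor complementation with both proteins bound. If it disappears, look at localization or accessibility in cells, starting with single-molecule FISH.

If you simply need a good reporter, take the variant with the best signal over background, confirm that it tracks an RNA titration, and use it throughout.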